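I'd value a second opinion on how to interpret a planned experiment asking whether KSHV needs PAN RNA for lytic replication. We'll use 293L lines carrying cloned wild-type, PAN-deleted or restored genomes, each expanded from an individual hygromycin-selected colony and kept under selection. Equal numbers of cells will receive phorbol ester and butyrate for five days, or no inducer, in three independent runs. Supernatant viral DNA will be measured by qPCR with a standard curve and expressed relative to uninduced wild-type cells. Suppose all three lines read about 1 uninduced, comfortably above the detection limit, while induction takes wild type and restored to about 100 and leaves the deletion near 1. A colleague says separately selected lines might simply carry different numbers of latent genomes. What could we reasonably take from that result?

Let's put the numbers up: wild type goes from 1 to 100, restored goes from 1 to 100, and the deletion stays at 1. Your colleague is right that separately selected colonies can carry different numbers of episomes. To explain this pattern, though, the deletion line would need something like a hundredfold fewer, while still releasing as much viral DNA as the others without induction. Those baselines are comfortably measurable, so we aren't looking at three values flattened against the detection limit. Supernatant DNA is only an indirect guide to copy number, but a line with a few times fewer competent genomes should still rise well above its own baseline. This one doesn't rise at all.

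Next we can ask whether we happened to pick a colony that responds poorly to the inducers, or a genome with an unrelated mutation. The restored line argues strongly against a second mutation, assuming it was made from the deletion construct. It cannot completely exclude an odd host colony, but two independently selected lines with intact PAN respond alike, so the deletion is the likelier cause. A second deletion colony would tighten that point.

Then we should mark what was actually removed. PAN overlaps K7, and deleting it removes DNA as well as the RNA, while restoration puts everything back together. That limits how precisely we can assign the mechanism, although it doesn't weaken the defect itself. Supplying PAN RNA separately would test its role directly.

We can reasonably conclude that the PAN locus is needed for induced release of viral DNA in these cells, with a roughly hundredfold defect that supports a requirement for PAN RNA in productive lytic replication. Latent copy number is not a credible explanation on its own. Because we measured supernatant DNA, we cannot yet say whether the block lies in lytic gene expression, DNA synthesis, packaging or release.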